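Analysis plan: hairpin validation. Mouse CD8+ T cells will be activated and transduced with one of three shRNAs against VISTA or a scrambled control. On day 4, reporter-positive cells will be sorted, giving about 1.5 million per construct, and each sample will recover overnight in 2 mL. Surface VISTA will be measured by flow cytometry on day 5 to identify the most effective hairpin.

The recovery volume must be reduced first. Activated mouse CD8+ cells lose surface VISTA within a day of reseeding below about 3 × 10⁶/mL, although dense cultures hold it for at least three days. At the proposed 0.75 × 10⁶/mL, even scrambled controls could look silenced.

We will cap each volume, in mL, at the live count divided by 3 × 10⁶. Each sample therefore gets at most 0.5 mL, distributed in a 96-well plate at matched density and volume per well.

Because this threshold comes from one laboratory, we will first seed spare blasts at 0.5, 1, 2, 3 and 5 × 10⁶/mL, staining beforehand and at 24 hours. We will adopt the lowest density that maintains signal and viability.

Fractional knockdown will be calculated as 1 − (hairpin signal ÷ scrambled signal), using isotype-subtracted median fluorescence of live, reporter-positive cells. Hairpins will be ranked only if the scrambled control stains clearly above background. Otherwise, the run will be reported as uninformative.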